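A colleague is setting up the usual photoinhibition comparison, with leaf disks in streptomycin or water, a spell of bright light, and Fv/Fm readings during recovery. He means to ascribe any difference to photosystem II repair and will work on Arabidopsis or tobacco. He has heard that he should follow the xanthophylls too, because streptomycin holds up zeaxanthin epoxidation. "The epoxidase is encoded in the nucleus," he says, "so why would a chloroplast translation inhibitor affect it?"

The advice is right, although the cause is only partly understood. In detached Arabidopsis, pea and tobacco leaves, streptomycin slows epoxidation after moderate light stress and largely stops it after severe stress in the cold.

The drug does not directly inhibit the epoxidase in isolated thylakoids. In leaves, it increases loss of the enzyme after severe stress, so being nuclear-encoded is no protection. What slows epoxidation after moderate stress is unsettled. An indirect response to blocked repair is one possibility, and a change in stromal redox conditions is another.

The main weakness in his plan is its reliance on Fv/Fm, which matches the control after moderate stress while zeaxanthin lingers. HPLC detects that retention whatever the mechanism, though it does not remove it. He should revise the procedure as follows.

1. Infiltrate dark-adapted disks for 1 h with 3 mM streptomycin or water, with separate replicates for every time point.
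2. Float them on water and illuminate. For moderate stress, use 1,000 µmol photons m⁻² s⁻¹ for 30 min at 20°C.
3. Let them recover at 20°C under 10–20 µmol photons m⁻² s⁻¹ for 4 h, or 16 h after severe stress.
4. Take samples before exposure, at its end and during recovery. Darken each for 5 min, read Fv/Fm and freeze it in liquid nitrogen.
5. Extract in acetone, centrifuge, filter and separate the pigments by reversed-phase HPLC.
6. Calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z), where Z, A and V are zeaxanthin, antheraxanthin and violaxanthin.

Four hours after moderate stress, he should expect treated disks to sit roughly ten percentage points above the controls. If they remain higher, he should name zeaxanthin retention as a confound in his repair comparison and try lincomycin, whose effect on epoxidation is unsettled, to test whether the retention is specific to streptomycin.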